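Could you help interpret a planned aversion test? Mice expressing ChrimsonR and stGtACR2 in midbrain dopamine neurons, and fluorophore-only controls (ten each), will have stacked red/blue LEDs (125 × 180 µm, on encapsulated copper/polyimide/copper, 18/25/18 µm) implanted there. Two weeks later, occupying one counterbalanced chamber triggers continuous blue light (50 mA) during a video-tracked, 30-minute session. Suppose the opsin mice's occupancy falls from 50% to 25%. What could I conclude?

My first thought is that inhibiting dopamine neurons should be aversive, but I need to check what 50 mA does in so small a diode. At roughly 3 V it draws about 150 mW, mostly released as heat, with no pauses for cooling while the mouse stays in that chamber. Taking brain conductivity as 0.5 W/m/K, I estimate a rise of roughly 24°C a millimetre away. The copper will spread heat along the shank, but even a fivefold reduction leaves several degrees there, and much more at the tip. A degree or two can alter firing, so I expect disturbed activity and probably a thermal lesion, if the diode survives.

Would the controls rescue this? They receive the same heat and may also avoid the chamber. If they stayed at 50%, I would infer an opsin contribution, but in overheated, possibly injured tissue. Blue light this intense would also activate ChrimsonR, further clouding what the neurons did.

I could conclude that the mice avoid powering the LED, but not that clean dopamine inhibition is aversive. I would reduce the current to a few milliamps or less, verify warming below about 1°C and suppressed firing, then compare fresh opsin and control mice and check their histology.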